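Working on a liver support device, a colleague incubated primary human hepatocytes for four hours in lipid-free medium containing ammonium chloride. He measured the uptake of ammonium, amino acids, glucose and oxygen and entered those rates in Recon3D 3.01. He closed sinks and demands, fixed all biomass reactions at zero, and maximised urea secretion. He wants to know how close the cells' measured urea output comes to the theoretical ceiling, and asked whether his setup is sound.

Start by checking what the model is required to produce, because that decides whether it needs any repair. Here it must produce urea, with biomass fixed at zero, and his setup suits that task.

Recon3D 3.01 does have trouble under these medium and sink settings when it is asked to make biomass. Its phospholipids call for Rtotal, Rtotal2 and Rtotal3, which become unavailable once the default triglyceride source is shut. Growth simulations then need a reaction combining real acyl-CoAs into Rtotal-CoA, along with reversible conversions to the other two forms. Urea synthesis needs nitrogen, bicarbonate and ATP, and draws on none of those placeholders. He can therefore finish the analysis on the unmodified network.

1. Convert all measured rates, including urea output, to the same units, such as mmol per gram dry mass per hour.
2. Keep sinks and demands closed. Permit uptake only for oxygen and medium components, including bicarbonate, and retain the default secretion bounds.
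3. Run the routine check that the model generates no ATP or carbon-containing product with all uptake blocked, then restore the medium.
4. Apply the measured uptake rates as limits. Leave urea secretion free, since fixing it at the measured value would make the comparison circular.
5. Maximise urea secretion. Each molecule contains two nitrogen atoms, so confirm that the flux is no more than half the total uptake of nitrogen atoms.
6. Divide measured output by this maximum. Repeat the calculation at the upper and lower ends of the uptake measurements' uncertainty to obtain a range.

He should describe the maximum as a stoichiometric ceiling. Living hepatocytes also put nitrogen into secreted proteins and other products, and their enzymes have finite capacity, so output below that ceiling would not by itself indicate a fault in either the cells or the model.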